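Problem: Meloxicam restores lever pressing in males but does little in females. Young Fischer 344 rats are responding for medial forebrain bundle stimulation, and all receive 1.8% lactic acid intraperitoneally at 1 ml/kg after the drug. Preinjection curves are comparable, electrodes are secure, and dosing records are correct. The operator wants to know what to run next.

Recalibrate the acid within each sex until maximal rate drops partially and similarly, then retest meloxicam. Even with comparable baselines, 1.8% may challenge males so mildly that the drug looks male-specific. Males can need about 5.4% to match females at 1.8%. Do not raise both sexes together, because a single 5.4% injection may virtually eliminate female responding, with deficits remaining a fortnight later. Require recovery to each rat's original baseline between tests. The lasting deficit is sparsely documented and sex differences are inconsistent across laboratories, so check your animals with a small ascending series.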